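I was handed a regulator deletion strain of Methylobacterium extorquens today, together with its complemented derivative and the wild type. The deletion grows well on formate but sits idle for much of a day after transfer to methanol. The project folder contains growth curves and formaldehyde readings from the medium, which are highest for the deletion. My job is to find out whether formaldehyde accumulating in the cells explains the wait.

Formaldehyde readings like these can arise in two ways. Cells may fill up and overflow, or they may let metabolites escape so easily that the medium holds several times the usual amount while their own pool stays normal. The folder cannot tell me which happened, so I need to open the cells and also learn whether they are dying.

I will inoculate all three strains into methanol at an OD600 near 0.2, because stalled cultures will make little extra biomass. Lanthanides must match, since they can cut internal peaks to about a third. I will draw over 5 mL every two to three hours throughout the lag, recording OD600 and plating for colonies. Early samples matter because the internal peak can come hours before the external one.

I will immediately spin 5 mL at 16,000 × g and save all the supernatant for Nash and formate assays. The pellet goes into a small, recorded volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl, chosen in a pilot to put wild type clearly above blank. Then come five one-minute rounds of bead-beating, each followed by two minutes on ice, and a clearing spin.

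In triplicate, I will incubate 50 µL lysate with 50 µL of 34 mM Purpald in NaOH for 20 minutes, add a fixed volume of 33 mM sodium periodate, and read at 550 nm against fresh 0.1–100 µM standards.

Internal concentration equals lysate concentration × resuspension volume ÷ (cells harvested × mean cell volume from microscopy). I will check spike recovery and estimate carryover as residual medium volume × external concentration.

Wild type spikes briefly too, so its time course is my reference. A larger pool with falling viability supports toxicity. An ordinary pool with stable viability and high external formaldehyde and formate suggests carbon loss. Neither pattern proves the cause.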